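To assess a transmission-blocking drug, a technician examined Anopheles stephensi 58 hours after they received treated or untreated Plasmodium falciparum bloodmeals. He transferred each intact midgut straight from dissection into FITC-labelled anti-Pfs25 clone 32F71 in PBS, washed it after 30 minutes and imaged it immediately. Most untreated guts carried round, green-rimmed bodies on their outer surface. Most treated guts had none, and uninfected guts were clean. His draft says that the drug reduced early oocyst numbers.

His reading is appropriate. Empty guts stained with 32F71 deserve suspicion when the tissue has been through paraformaldehyde, because the clone apparently fails to recognise ookinetes fixed that way, and fixed oocysts cannot be assumed to stain. Clean uninfected controls would offer no reassurance in that case.

These guts went directly from dissection into antibody, so no fixative could have altered the target. Intact, unfixed guts at 56–62 hours are the right material for early oocysts, and the untreated group shows that the stain worked. Detergent was unnecessary because Pfs25 lies on the parasite surface. He can complete the assay in the ordinary way.

1. Code the images so that treatment is hidden during scoring. Use the same display settings and criteria for every gut.

2. Count round, green-rimmed bodies on the basal surface, using the uninfected guts to recognise autofluorescence. Cover the whole gut and count each body once across focal planes.

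3. Keep zeros from intact guts of mosquitoes that fed. Exclude damaged specimens by the same rule in both groups.

4. Calculate prevalence as the number of positive guts divided by the number examined. Calculate mean intensity as total oocysts divided by all guts examined, including the negative ones.

5. Express the reduction as 100 × (1 − treated mean / untreated mean). Give an uncertainty interval that allows for uneven counts and variation between independent feeds.

6. Make the customary day 10 counts on any remaining cohort mates. These show whether the difference persists, bearing in mind that oocyst death can lower later counts in some parasite and mosquito combinations.

His conclusion should remain about early oocyst numbers, since this preparation does not identify which preceding stage the drug affected. For that conclusion he needs neither a fixation comparison nor serial sections, and the staining does not have to be repeated.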